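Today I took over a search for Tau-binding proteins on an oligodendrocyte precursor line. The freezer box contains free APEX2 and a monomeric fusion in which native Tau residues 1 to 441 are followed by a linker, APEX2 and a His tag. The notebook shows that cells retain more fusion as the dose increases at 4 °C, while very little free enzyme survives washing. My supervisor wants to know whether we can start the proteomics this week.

The enzyme comes after Tau's last residue, and so does the His tag, which leaves the N-terminus free. I would have paused if APEX2 came first, because a bulky group there can stop Tau from binding cells even with its repeats intact, probably by obstructing a membrane-binding region. This construct has nothing there, and it already binds our cells above the enzyme control. I have no reason to reclone, so we can start.

I will choose a concentration that gave clear binding in the notebook and treat parallel cultures with equimolar fusion or free APEX2. After labeling with biotin-phenol and a brief peroxide pulse, I will quench, lyse, and capture biotinylated proteins on streptavidin. I will prepare independent replicates and include a sample without peroxide to reveal endogenous biotinylated proteins and bead background.

Surface proteins consistently enriched over free enzyme will form the shortlist. Since labeling shows only proximity, I will follow up with co-immunoprecipitation using plain Tau, ectodomain binding, and uptake after knockdown before calling any of them a receptor.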